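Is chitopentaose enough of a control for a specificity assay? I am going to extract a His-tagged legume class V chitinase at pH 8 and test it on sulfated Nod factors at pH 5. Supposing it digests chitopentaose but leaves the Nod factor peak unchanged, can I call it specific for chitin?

No. An enzyme that cleaves Nod factors can give exactly that pattern under your conditions. Split a pellet between your protocol and a pH 7.5 purification, immediately giving the latter eluate an equal volume of glycerol and neutralising it. Use it fresh. Compare equal enzyme amounts from both routes for 12 hours at pH 5 and pH 7, with empty-vector and chitopentaose controls. Withhold the claim unless these all show no Nod factor cleavage, more enzyme and other Nod factors also fail, and a known hydrolase such as MtNFH1 works.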